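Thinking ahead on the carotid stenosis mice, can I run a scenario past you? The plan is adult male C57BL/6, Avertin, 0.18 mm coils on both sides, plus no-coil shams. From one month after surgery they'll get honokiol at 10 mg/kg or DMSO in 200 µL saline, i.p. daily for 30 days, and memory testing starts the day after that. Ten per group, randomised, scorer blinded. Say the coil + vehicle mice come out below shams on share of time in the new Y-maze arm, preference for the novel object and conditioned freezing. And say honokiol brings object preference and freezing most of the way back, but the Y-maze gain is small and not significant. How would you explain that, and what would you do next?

My first question is whether the tasks really disagree. Novel-arm time has a narrow range, from chance at about 33% to roughly 45–50% in healthy mice. With a standard deviation near ten points and ten mice per group, the treatment difference would be uncertain by roughly nine points either way. That could cover both no benefit and substantial rescue.

Could the other gains be false? Honokiol has sedative activity, and immobility can be scored as freezing. But it clears quickly, testing begins a day after the last dose, and sedation would not readily restore a preference for the novel object. I think that is unlikely.

I also wonder about vision, since carotid stenosis can injure visual pathways and the Y-maze relies on distant cues. That could limit recovery, but coils are milder than occlusion, and I don't need it to explain this pattern.

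I would read this as honokiol improving recognition and fear memory, with the spatial effect unresolved, most likely through limited precision. Next I would compare effect sizes with confidence intervals and check existing recordings for distance travelled and pre-shock freezing. Then I would test spatial memory in a cohort sized for it, using a Barnes or water maze with a visible-target control, followed by white matter and hippocampal histology.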